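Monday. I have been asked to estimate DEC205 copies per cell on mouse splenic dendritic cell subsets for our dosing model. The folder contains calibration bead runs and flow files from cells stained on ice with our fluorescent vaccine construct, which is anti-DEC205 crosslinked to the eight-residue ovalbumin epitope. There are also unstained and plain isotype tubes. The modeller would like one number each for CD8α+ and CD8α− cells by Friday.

Converting brightness to copies assumes that every bound construct sits on DEC205. I cannot assume that, since this short epitope can hold an antibody on dendritic cells by itself, and cold does not prevent it. I could end up assigning receptors to cells that have almost none. Subtracting the plain isotype would not help, as it carries no peptide.

I therefore need a fresh stain with peptide-free anti-DEC205, the construct, and an equally loaded isotype. At a subsaturating dose, I will compete with unlabelled antibody (100 µg/ml), free unbiotinylated epitope (15 µM) and the pair, each added 15 minutes ahead. From each subset's medians, I will calculate (unblocked − blocked)/(unblocked − background). If free epitope removes most isotype signal but only some construct signal, the old files overcount receptors.

The copy numbers should then come from peptide-free antibody at saturation. I will also tell the modeller that the vaccine has a second binding route, and propose a full-length antigen fusion. Evidence on that route is mostly qualitative, so its size must come from my own tubes.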